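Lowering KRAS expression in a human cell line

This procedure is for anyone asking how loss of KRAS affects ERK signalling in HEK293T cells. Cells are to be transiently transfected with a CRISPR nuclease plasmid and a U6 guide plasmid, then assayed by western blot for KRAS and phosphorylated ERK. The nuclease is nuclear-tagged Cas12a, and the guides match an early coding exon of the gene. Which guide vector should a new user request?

1. Identify the enzyme and its substrate, because these decide the promoter. When cytosolic Cas13 is aimed at an mRNA, including that of KRAS, U6 guides give weaker knockdown than guides from a modified U1 cassette. This procedure uses Cas12a to cut DNA in the nucleus, where U6 supplies effective guides, so that limitation does not apply.
2. Choose two or three spacers beside suitable PAMs in the exon. Independent guides help to separate the effects of KRAS loss from off-target effects.
3. Prepare a non-targeting guide in the same backbone, so that the control cells carry the same transfection burden.
4. Plan to sequence the locus a few days after transfection. Cutting efficiency varies between spacers, and not every repair event disrupts the reading frame.
5. Allow time for existing KRAS protein to turn over before blotting, since editing the gene does not remove protein already made.
6. Request the standard U6 vector and clone all the guides into it as usual, because it already delivers them where Cas12a works.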